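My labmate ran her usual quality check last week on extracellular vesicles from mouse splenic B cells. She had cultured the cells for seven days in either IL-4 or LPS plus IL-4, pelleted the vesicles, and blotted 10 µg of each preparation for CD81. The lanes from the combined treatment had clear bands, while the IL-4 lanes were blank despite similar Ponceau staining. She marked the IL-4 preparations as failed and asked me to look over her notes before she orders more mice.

Blots like this arise when the stimulus changes which tetraspanins can be detected in the vesicles. A week in IL-4 alone yields material that blots reliably for CD9 but often shows no CD81 or CD63. LPS brings strong CD81, and LPS with IL-4 brings strong CD63 as well. Her blank lanes are therefore compatible with successful isolations, and the failed labels should come off until she has tested CD9.

She should rerun both groups with that one antibody, since CD9 is expected in each. Every lane needs about 10 µg in non-reducing buffer, with cell lysate and processed cell-free medium on the same gel. Cutting near 50 kDa lets her check calnexin on the upper piece. A preparation qualifies when CD9 stands above the medium lane and calnexin is undetectable in it but visible in the lysate. Switching to CD63 would repeat the original mistake.

Only a small amount of qualitative work supports this expectation, so the rerun is also her check that it holds here. A known CD9-positive lane will make any blanks interpretable.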